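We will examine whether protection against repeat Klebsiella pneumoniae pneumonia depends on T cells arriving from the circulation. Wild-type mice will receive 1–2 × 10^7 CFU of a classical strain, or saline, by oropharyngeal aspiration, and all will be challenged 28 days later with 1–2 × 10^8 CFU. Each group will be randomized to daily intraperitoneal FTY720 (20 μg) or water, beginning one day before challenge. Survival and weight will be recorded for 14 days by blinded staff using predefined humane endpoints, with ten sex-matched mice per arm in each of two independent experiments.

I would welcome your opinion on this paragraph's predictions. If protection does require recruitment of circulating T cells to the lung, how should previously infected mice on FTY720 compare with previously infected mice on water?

The two previously infected arms share their priming, resident memory and pre-existing antibody, because treatment begins only on day 27. The first question is whether they will really differ in T cell supply. FTY720 traps lymphocytes in lymphoid organs, and 20 μg is roughly 1 mg/kg, a dose that sharply lowers blood T cell counts within a day. Some effector memory cells persist in blood, but they would have to provide nearly full protection to hide a requirement for recruitment. That is unlikely with sustained daily dosing, and a blood count at challenge would confirm depletion.

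The arms also differ in the drug's other actions, including B cell sequestration and effects on vascular permeability. The saline-primed pair is meant to account for nonspecific effects, but this cancellation could fail if both arms die rapidly, leaving no room to show additional harm. Even so, these effects would have to be large to reverse the prediction. Existing antibody remains and neutrophil recruitment is largely spared, while any tightening of the vascular barrier is unlikely to replace lost immunity against 10^8 bacteria. These actions mainly limit how confidently a loss of protection could be assigned to T cells alone.

If protection requires recruitment of circulating T cells, previously infected mice on FTY720 should therefore have lower survival and greater or more prolonged weight loss than those on water, approaching the saline-primed mice if the dependence is complete. Equally good protection in both arms, with depletion confirmed, would instead favour lung-resident cells or antibody.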